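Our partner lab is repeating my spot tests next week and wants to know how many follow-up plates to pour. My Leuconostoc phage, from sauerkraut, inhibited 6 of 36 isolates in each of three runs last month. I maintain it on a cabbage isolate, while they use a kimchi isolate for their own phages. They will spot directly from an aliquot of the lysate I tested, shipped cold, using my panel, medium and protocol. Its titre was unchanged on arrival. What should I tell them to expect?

Tell them to expect the same six isolates, perhaps give or take a borderline turbid zone. I would allow for a severalfold change if they were regrowing the phage on their kimchi isolate, because the last host can alter which strains a stock inhibits. However, they are spotting particles from the very lysate you tested. Their usual host has had no part in making them, so your result is a good forecast.

Have them spot all 36 isolates in triplicate at your original titre, with a buffer spot on each lawn. Send photographs of what you called clear, turbid and negative, so that both labs score alike.

For follow-up, six isolates in triplicate need eighteen plates if each dilution series is spotted on a single plate. Add three for your cabbage isolate as the reference, if it is not among the six, and a few spares.

Should the results disagree, start with the ordinary causes, such as lawn density, culture age, incubation temperature or a mislabelled isolate.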